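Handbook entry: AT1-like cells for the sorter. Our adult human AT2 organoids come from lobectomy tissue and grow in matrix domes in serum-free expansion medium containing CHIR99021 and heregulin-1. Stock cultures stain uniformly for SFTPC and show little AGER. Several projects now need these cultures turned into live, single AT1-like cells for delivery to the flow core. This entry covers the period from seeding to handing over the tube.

1. Expand for about ten days to build material.
2. **Add a LATS inhibitor to complete expansion medium, removing nothing.** YAP activation induces AGER even with Wnt activators and growth factors present. The customary withdrawal of these, combined with inhibitor, can leave compact, vacuolated organoids that resist intact dissociation. Start with 10 µM TRULI, a borrowed dose.
3. Feed every two to three days for seven days. Darkening is expected.
4. Break up domes in TrypLE, 1 mL per six-well plate well, at 37°C. Pipette and inspect every four minutes until mostly single, because treated organoids can need thirty minutes.
5. Quench with 10 mL cold wash medium and spin at 400 × g for five minutes.
6. Identify cells by AGER, because AT2 cells persist. Most positives will be transitional.
7. Compare with intact stained domes, since digestion can destroy cells or epitopes.

The viability benefit is unquantified and surface sorting needs validation, so optimize dose and digestion on spare domes by live AGER-positive singlets per dome.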